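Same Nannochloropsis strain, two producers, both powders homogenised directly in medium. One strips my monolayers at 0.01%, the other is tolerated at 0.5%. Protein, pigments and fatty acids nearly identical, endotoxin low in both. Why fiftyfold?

My best bet is residue dried onto one powder, which those analyses wouldn't reveal. It could be growth-medium salts, cationic flocculant or cleaning agent, though 0.1 mg/mL is too little for osmotic damage.

Before homogenising, wash both powders twice by suspending gently at 10% w/v in isotonic medium and pelleting slowly. Titrate washed extracts, unwashed extracts and saved washes at powder-equivalent doses. If the washes are toxic and the gap narrows, wash routinely, checking that you aren't also losing much protein or pigment.

The next suspect is lipolysis. Wet paste held before drying releases free fatty acids and lysolipids, which damage membranes, yet the total fatty acid profile barely changes because it counts free and bound together. Third is active protease, which can survive freeze-drying or mild drying and lifts cells much as trypsin does.

Stain the detached cells with trypan blue. Live cells or sheets suggest protease, while dead ones suggest lipids or residue. If washing fails, compare the harsh powder at 0.01% and 0.05% untreated, heated at 95 °C for ten minutes, and preincubated with 1% fatty-acid-free BSA, with the good powder alongside and serum held constant. Rescue by heat indicates an enzyme. Rescue by BSA alone favours lipids, though albumin also binds surfactants, so confirm by measuring free fatty acids in both powders.

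Whichever treatment works can be your workaround, applied to both. Ask both producers about rinsing, holding time, heat steps, drying and additives, and try a second lot before dropping that supplier.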